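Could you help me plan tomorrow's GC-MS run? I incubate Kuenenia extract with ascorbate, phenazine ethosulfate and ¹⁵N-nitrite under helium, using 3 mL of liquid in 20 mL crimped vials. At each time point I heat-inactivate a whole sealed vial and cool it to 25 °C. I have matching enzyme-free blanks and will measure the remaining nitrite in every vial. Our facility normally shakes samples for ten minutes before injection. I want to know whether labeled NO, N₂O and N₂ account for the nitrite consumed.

Bring gas and liquid to equilibrium before injecting, using the facility's usual shaking step. Your calculation of dissolved gas depends on that equilibrium.

Shaking is a concern while anammox extract is still reducing nitrite. Limited evidence suggests that it lowers activity, for unknown reasons, so active reactions are best left standing. Your vials reach the shaker after heat inactivation, when there is no activity left to lose. Proceed as follows.

1. Check the crimps, since incoming oxygen would consume NO. Shake samples and blanks for ten minutes at 25 °C.
2. Prepare gas standards in the same vials with the same liquid volume of anoxic buffer, and equilibrate them identically.
3. Sample each headspace promptly with a helium-flushed, gastight syringe. Use the standards to convert each labeled product's signal to a gas concentration.
4. Calculate each total as n = C × (Vgas + K × Vliquid), where C is the headspace concentration and your volumes are 17 mL and 3 mL. The Henry's law ratio K, dissolved over gaseous concentration, is about 0.05 for NO, 0.6 for N₂O and 0.016 for N₂. Ignoring the liquid would miss about a tenth of the N₂O.
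5. Measure the remaining nitrite and calculate the moles consumed. Correct both consumption and products with blanks that went through the same heating.
6. Compare nitrite consumed with NO + 2 × N₂O + 2 × N₂, all in moles. NO alone can underestimate turnover because some is reduced further.

If the balance falls short, check for leaks and calibration errors, and confirm that ammonium production is negligible.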